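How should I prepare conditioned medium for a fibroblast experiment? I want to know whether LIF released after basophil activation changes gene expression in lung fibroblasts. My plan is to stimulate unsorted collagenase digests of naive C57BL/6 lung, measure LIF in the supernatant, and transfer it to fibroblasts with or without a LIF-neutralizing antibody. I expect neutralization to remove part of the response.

Overnight stimulation with a standard activator such as Ba13 could leave you no induced LIF to neutralize. At 1 µg/mL, Ba13 leaves these digests at control levels, whereas MAR-1 induces LIF, oncostatin M and IL-4. Even with MAR-1, LIF is elevated at 3 hours but no longer exceeds the higher background at 24. Labs' findings vary, so compare both antibodies with their isotypes on your first digest, measuring IL-4 and LIF. Plan on making your medium with 1 µg/mL MAR-1 for 3 hours, with isotype-treated medium as the control.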